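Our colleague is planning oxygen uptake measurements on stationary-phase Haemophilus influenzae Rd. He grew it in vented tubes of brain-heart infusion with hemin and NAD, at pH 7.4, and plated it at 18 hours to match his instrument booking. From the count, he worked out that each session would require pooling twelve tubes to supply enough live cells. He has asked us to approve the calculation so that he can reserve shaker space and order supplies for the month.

His arithmetic may be right, but he should settle the starting pH before ordering. This organism acidifies its broth and tolerates a much more alkaline start than the usual recipe suggests. Beginning at pH 9.0 can give roughly four times as many live cells at 18 hours, probably because the added base neutralizes acidic waste. Trying only a few tenths above 7.4 would leave the useful range unexplored.

1. For each batch, dissolve 3.7 g of broth powder in 90 ml of water, autoclave for 15 minutes at 121 °C, and cool.
2. Adjust separate batches to pH 7.5, 8.5 and 9.0 with 1 M NaOH. Doing this after autoclaving avoids heating sugars in alkali. Make each up to 100 ml and filter at 0.22 µm.
3. Immediately before use, add hemin to 10 µg/ml and NAD to 2 µg/ml, since alkali degrades NAD. Check the pH of an aliquot.
4. Put equal inocula into 5 ml portions in vented tubes, and incubate at 37 °C and 200 rpm in 5% CO₂. The best pH may differ in room air, because carbon dioxide acidifies broth.
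5. At 18 hours, record the pH and plate dilutions. CFU/ml equals colonies × dilution factor ÷ ml plated. Turbidity would include dead cells.
6. Do this on three separate days and adopt the start with the highest mean count.
7. Recalculate the tubes per session as live cells required ÷ (CFU/ml × 5 ml), rounding up.

Support for pH 9.0 is limited to one strain background and harvest time, and it is not a proven optimum, so his own counts should set the order. He must also check whether growth pH alters oxygen uptake per live cell. Finally, he should not use this recipe with added ornithine, because strains that decarboxylate it raise the pH themselves and can die off overnight.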